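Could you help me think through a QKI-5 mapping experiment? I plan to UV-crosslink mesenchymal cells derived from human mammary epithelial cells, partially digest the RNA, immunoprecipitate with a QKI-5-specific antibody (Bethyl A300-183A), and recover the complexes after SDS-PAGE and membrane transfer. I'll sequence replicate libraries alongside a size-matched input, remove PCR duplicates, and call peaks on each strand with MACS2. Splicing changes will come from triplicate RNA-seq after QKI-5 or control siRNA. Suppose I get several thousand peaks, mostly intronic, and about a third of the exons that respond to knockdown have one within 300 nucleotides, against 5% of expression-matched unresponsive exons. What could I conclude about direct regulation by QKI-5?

I picture QKI-5 sitting on a nascent intron as the cells are rinsed and irradiated. A few cold minutes slow transcription and splicing, but should hardly rearrange thousands of contacts. After lysis, the protein could grab new RNA, but only partners crosslinked in the cell should stay attached through SDS-PAGE and transfer. Chance encounters would also struggle to produce a nearly sevenfold enrichment over expression-matched exons.

The knockdown cell has a longer wait. Over two or three days it loses QKI-5, adjusts other splicing factors and may drift towards an epithelial state. Is it still comparable to the cell I crosslinked? Some responses will be secondary, but to explain the enrichment, those would have to fall preferentially beside QKI-5 sites. Coregulation could contribute a little, though I would mainly expect indirect changes to dilute the signal.

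I would conclude that QKI-5 very likely regulates a substantial subset of responsive exons directly, with the bound third as strong candidates. ACUAAY motifs, with downstream binding at exons it promotes and upstream binding at those it represses, would reinforce this. The other two thirds may be indirect, distally regulated or missed by crosslinking. Proving any individual case requires mutating its site.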